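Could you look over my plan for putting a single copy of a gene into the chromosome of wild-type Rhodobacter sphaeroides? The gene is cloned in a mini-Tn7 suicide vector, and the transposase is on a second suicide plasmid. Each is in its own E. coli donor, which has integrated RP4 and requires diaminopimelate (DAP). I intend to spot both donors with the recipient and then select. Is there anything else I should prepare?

Prepare a fourth strain, a DAP-dependent E. coli carrying an RP4 helper plasmid such as pEVS104. Your three-strain mixture can yield no colonies in this species. The helper looks redundant beside RP4 donors, but it improves recovery for unknown reasons.

Wash the cultures and adjust them to OD600 3. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet at 4,000 × g and spot on antibiotic-free DAP agar at 30°C. Treat these amounts as starting points, and try both four hours and overnight. Plate everything on selective Sistrom's medium without DAP, then confirm the junction downstream of glmS by PCR.

Meanwhile, introduce a pBBR1 plasmid constitutively expressing tnsABCD into your recipient. Mating into that strain, grown under plasmid selection, improves recovery substantially, probably because transient transposase expression is limiting. Afterwards, grow integrants unselected for a day and patch twenty for plasmid loss.

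The evidence for both changes is limited, so run several matings and compare your own yields.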